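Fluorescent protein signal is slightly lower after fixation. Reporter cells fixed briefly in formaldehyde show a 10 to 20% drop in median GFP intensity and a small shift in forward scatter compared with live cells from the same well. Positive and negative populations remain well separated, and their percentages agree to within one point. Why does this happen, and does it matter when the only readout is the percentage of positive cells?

No, it doesn't matter for your readout, since the populations stay well separated and the percentages agree. Both changes are normal:

1. GFP dims because formaldehyde modifies and crosslinks the protein, leaving some molecules less fluorescent.
2. Forward scatter shifts because fixation changes cell size and refractive index.

Carry on, setting your scatter and GFP gates with controls fixed the same way. Keep fixation consistent, for example 1 to 2% methanol-free formaldehyde for 15 to 20 minutes, unless your biosafety protocol requires more. Then wash into PBS, store at 4°C in the dark, and acquire within a few days. You would only need to repeat the live comparison for a much dimmer reporter, where a small loss could push cells below the gate.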